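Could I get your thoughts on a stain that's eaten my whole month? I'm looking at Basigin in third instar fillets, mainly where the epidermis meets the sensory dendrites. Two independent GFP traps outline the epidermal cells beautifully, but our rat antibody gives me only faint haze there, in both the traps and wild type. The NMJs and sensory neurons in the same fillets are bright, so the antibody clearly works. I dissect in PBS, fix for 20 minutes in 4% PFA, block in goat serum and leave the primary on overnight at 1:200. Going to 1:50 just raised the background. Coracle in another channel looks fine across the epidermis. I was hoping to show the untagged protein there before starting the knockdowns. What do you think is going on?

My best bet is that you need to add the primary before fixing. With rat anti-Basigin, fixing first can leave the epidermis blank while neurons and NMJs stain well, so they aren't a positive control for it. Fixation may mask the epitope, though the cause is uncertain.

Cover live fillets with primary at 1:100 in detergent-free saline for 15 minutes at room temperature. Rinse in PBS three times for 3 minutes, then fix immediately in 4% PFA for 18 minutes. Block, counterstain and add secondaries in Tween-20 (try 0.3%), which this antibody needs instead of Triton, though that swap alone won't rescue the stain. Run fixed-first and no-primary fillets alongside. Look for signal at cell borders and along some dendrite segments, overlapping Coracle. Live labeling misses intracellular protein and can cause clustering, so compare with your traps.

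If it's still weak, the epidermis may simply have less Basigin. Image thin sections between the muscles, letting the neurons saturate. If faint outlines emerge, preabsorb the antibody on fixed embryos and try tyramide amplification. Failing that, try 5 to 10 minutes of PFA or minus 20°C methanol, or 5 minutes of Bouin's, adding anti-GFP since the last two can kill its fluorescence. Isoform or glycosylation differences would call for another antibody, so compare the immunogen with the annotated isoforms.

I'd start the knockdowns now. Driving RNAi in stripes with en-GAL4 or hh-GAL4 puts control cells beside depleted ones, showing whether the live stain is specific. Doing that in a trap background also validates the knockdown, and with two agreeing traps, that's a sound fallback.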